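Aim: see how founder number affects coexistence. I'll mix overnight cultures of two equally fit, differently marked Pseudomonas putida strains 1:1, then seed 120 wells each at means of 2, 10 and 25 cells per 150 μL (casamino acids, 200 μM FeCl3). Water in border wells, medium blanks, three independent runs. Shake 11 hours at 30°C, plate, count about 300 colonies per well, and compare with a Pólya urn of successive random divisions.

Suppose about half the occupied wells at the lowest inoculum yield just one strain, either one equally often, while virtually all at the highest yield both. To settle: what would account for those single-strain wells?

Dilution delivers a Poisson number of each strain to each well, with a mean of half the total inoculum. The Pólya urn then picks a cell at random and adds another of the same kind. Early divisions can move the ratio considerably, but division alone never removes a strain or supplies a missing one.

At a mean of two cells, each strain is absent with probability exp(−1), or 0.37. About 13.5% of wells will be empty, 46.5% will receive one strain and 40% will receive both. Single-strain wells thus make up 54% of occupied wells, or roughly 56 of 104, split equally between the strains. The proportion falls to about 1.3% at a mean of 10, and below one in 100,000 at 25.

Could cell death, which the urn omits and my plates would not reveal, be eliminating strains too? It would have to be common in the first few divisions, while a lineage is still tiny. Cells from an overnight culture in fresh, iron-replete medium at 30°C should divide far more often than they die. Even a death rate of 5% of the division rate would extinguish only about 5% of founder lineages, moving the expected 54% to about 56%. That is well within the sampling error of roughly five percentage points per run, and later deaths would average out over many cells. The division-only model is adequate.

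Counting 300 colonies detects a strain present at 1% about 95% of the time, so few mixed wells will be scored as pure.

The single-strain wells are therefore accounted for by seeding: they received one or more founders of only one strain. I'll start the urn from Poisson founder numbers and exclude empty wells, expecting peaks at 0 and 1 at the lowest inoculum and a progressively tighter distribution around 0.5 at the higher ones.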